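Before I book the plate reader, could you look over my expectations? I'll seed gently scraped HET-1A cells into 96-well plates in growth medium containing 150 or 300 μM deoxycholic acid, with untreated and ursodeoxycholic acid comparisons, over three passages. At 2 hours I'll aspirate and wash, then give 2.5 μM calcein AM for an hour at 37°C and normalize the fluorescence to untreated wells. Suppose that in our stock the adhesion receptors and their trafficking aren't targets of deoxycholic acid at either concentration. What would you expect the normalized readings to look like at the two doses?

Let me start with what produces the signal. After the wash, calcein reports the cells that stayed attached and have working esterases and intact membranes. If deoxycholic acid leaves the adhesion receptors and their trafficking alone, about as many cells should attach in two hours as in the untreated wells.

The other way to lose signal is injury, since a bile acid could make cells leaky or kill them, and that would look like poor adhesion. Is the exposure harsh enough? Deoxycholate forms micelles at roughly 2 to 6 mM, so your top dose is around a tenth of the level where it readily dissolves membranes. A few hundred micromolar can trigger stress signalling and, with longer exposure, apoptosis, but I wouldn't expect much death from two hours in growth medium. You also wash it away before loading the dye, so it should have little effect on calcein retention. Scraping will cost you some cells, but every group starts from the same suspension, and that loss divides out when you normalize.

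Ursodeoxycholic acid is more hydrophilic and gentler, so it should sit alongside the untreated wells.

On your assumption, then, I'd expect normalized readings of about 1.0, or 100% of untreated, at both 150 and 300 μM. Any dip at the higher dose should be small and comparable to the ordinary scatter from seeding and washing, with no convincing dose response across the three passages.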